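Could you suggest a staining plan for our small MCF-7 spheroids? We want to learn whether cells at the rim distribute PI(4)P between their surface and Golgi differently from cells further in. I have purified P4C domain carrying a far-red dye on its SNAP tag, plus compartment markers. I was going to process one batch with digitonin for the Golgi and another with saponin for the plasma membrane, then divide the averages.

That quotient would mix different cells and preparations, losing each cell's balance. Separate detergents are an antibody requirement, whereas your probe labels surface, Golgi and endosomes together.

Fix for 20 minutes in prewarmed 4% paraformaldehyde with 0.2% glutaraldehyde, then quench. Stain on ice for 45–60 minutes with 500 nM probe, 0.5% saponin and 5% BSA. Wash cold and post-fix. Mark all three compartments, and divide background-subtracted Golgi intensity by surface intensity per cell as a relative index. The evidence is mostly qualitative HeLa imaging, so check probe penetration and PI4-kinase inhibitor responses in your spheroids.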